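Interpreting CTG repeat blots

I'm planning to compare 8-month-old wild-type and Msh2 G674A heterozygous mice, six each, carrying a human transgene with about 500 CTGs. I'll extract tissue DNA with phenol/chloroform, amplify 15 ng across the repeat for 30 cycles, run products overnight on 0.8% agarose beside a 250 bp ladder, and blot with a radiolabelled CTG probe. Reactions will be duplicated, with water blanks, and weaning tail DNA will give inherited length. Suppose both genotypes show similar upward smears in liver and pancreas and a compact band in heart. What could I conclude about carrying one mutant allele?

At roughly 6 pg per diploid genome, 15 ng supplies about 2,500 copies of a single-copy transgene. Each lane therefore shows a population distribution, and a length present in only a few molecules will disappear into it. That could hide rare large expansions. However, a substantial change in ordinary somatic expansion would affect much of the population and shift the smear. Five hundred repeats occupy 1.5 kb before flanking sequence, and gains of 50 to 100 repeats add 150 to 300 bp, which this gel can resolve. Differences of roughly ten repeats would probably be missed.

PCR also favours shorter alleles and can generate stutter, particularly as it nears a plateau. This may understate the longest expansions, but should act similarly in both genotypes at similar inherited lengths. Stutter mainly runs downward, and a general amplification artefact should affect heart too. Compact heart bands alongside upward liver and pancreas smears, each referenced to the mouse's weaning tail DNA, show that the assay retains real tissue differences.

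The supported conclusion is that one G674A allele causes no evident change in the extent or tissue pattern of somatic CTG expansion at eight months. The remaining wild-type allele supports expansion, with no sign of a strong dominant-negative effect in these tissues. Small-pool PCR would be needed only to pursue subtle differences or rare events, and germline instability remains a separate question.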